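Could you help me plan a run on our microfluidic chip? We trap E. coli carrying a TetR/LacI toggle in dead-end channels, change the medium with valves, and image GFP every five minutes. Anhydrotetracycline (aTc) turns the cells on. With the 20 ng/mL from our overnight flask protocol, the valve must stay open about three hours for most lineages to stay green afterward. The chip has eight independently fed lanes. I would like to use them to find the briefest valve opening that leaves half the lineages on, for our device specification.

Use those lanes to vary aTc concentration as well as valve time. Your flask dose was chosen to work overnight, when speed hardly matters. More aTc may inactivate TetR sooner and more fully, so even a very precise timing series at 20 ng/mL could overstate the minimum severalfold.

1. Prepare 20, 50, 100 and 200 ng/mL. Over several runs with fresh off cells, deliver each for 15, 30, 60 and 180 minutes. Keep the top doses even if 50 changes nothing, since a small increase can fall short of the threshold.
2. Include an uninduced lane in every run. Compare elongation rates against it, because concentrated aTc can impair growth.
3. End each pulse with two thorough flushes, then supply plain medium for several doublings.
4. Give the same pulses to a strain lacking the feedback repressor. It should go dark. If it stays green, retained aTc or leftover GFP could be passing for memory.
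5. Set the on threshold from the uninduced lane and count the lineages above it. Pulsed cells may be much dimmer than continuously induced ones.
6. For each concentration, find the shortest opening that leaves half the lineages on. Raise the dose until it stops helping or slows growth, then test closer times around the boundary. The switched fraction may level off well below 100%.
7. Follow the switched lineages for as long as the device must hold its record, using its normal medium and flow.

In the specification, give valve time, concentration, switched fraction and time since flushing together. Hours may shrink to tens of minutes, but the evidence for such gains is narrow and the mechanism is unconfirmed, so your grid must decide. If users will only ever supply 20 ng/mL, quote them the time for that dose.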